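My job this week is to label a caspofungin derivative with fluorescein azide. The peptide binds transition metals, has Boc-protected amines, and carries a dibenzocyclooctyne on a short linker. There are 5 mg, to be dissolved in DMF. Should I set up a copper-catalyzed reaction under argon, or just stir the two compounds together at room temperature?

A metal-binding peptide in a click reaction makes me pause, since a substrate in excess can soak up a scarce catalyst. Propargylated caspofungin can give no product despite Boc protection, probably because it traps copper. Labs disagree about that, so with a terminal alkyne I'd add bipyridine from the outset and check conversion.

But that failure requires a reaction that depends on copper. My alkyne is a cyclooctyne, whose ring strain drives addition to an azide without any metal. There is no catalyst to lose.

I'll just stir it with two equivalents of azide, shielded from light, with no copper or ligand, then confirm the summed mass by routine LC-MS and purify on C18.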